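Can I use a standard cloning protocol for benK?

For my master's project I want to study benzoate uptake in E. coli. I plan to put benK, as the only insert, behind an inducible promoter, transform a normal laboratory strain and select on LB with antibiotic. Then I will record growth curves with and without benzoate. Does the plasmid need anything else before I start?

Go ahead and clone benK by your standard protocol. The transporter alone can be cloned and maintained in E. coli in LB.

The design that does need something extra is benK sharing a plasmid with a benzoate-activating CoA ligase or CoA-transferase. That combination yields no correct E. coli clones on rich medium, even when nobody adds benzoate, probably because benzoyl-CoA builds up at the expense of free CoA. In that situation you include genes for consuming the thioester from the beginning. Your only insert is the transporter, so you are adding no activating enzyme and have no use for those genes.

Pick colonies, sequence the insert, and make an empty-vector strain as your control. Grow both strains with and without benzoate under otherwise identical conditions. At 10 mM in LB, expect the BenK cells to grow at roughly a third of their usual rate while the control is scarcely affected. That difference is your evidence of uptake.

Keep your stocks in LB with antibiotic, save the benzoate for the assay, and use the single-gene design you have.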